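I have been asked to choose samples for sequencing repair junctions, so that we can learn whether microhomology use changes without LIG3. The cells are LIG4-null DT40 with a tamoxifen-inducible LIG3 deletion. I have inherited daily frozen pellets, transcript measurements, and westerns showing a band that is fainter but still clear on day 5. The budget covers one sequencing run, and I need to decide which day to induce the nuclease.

These bands come from antibody binding, which needs no working enzyme. Ligation can collapse by days 2 to 3 while the band stays, so waiting would have me sequencing dying cells from day 4.

I will incubate whole-cell extracts with linear plasmid and compare products/(products + substrate) against diluted control extract. That mainly measures LIG3, although LIG1 and LIG4 can repair breaks inside cells. I will induce cutting once joining bottoms out and before apoptosis rises, probably on day 3, whatever the blot shows. Other labs' findings vary, so I must check both curves here.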